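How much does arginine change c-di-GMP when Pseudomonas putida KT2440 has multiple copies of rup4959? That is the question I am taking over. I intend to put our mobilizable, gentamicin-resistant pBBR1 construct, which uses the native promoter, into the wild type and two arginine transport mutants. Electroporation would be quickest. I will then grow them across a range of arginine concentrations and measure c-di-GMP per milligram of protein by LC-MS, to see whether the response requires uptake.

Every comparison assumes that my strains carry the same working cyclase. If one founder colony had a defective copy, I could mistake its low readings for a transport effect, and repeating the extractions would only repeat the error.

That matters with this construct. Some pBBR1 rup4959 plasmids are reported to be rearranged in KT2440 after electroporation, but not after conjugation. The reports include both gentamicin and kanamycin versions, so swapping markers is no escape. I will use triparental mating as a practical default, without taking it as a guarantee.

For each strain, I need 0.75 mL of overnight recipient culture and the same volume of both the E. coli donor and the E. coli pRK600 helper. The donor must carry sequenced plasmid. I will pellet the mixture, rinse it, take it up in 50 µL of fresh LB and place it on a 0.45 µm filter on LB agar overnight at 30°C. Next day I will wash the cells into 10 mL of M9 and plate on nitrofurantoin at 100 µg/mL with gentamicin at 50–100 µg/mL.

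I will streak at least 50 exconjugants per strain on selective LB and inspect them after 48 hours at 30°C. The wild type should crinkle. Occasional mutants produce two clone types even by this route, so I will keep both if they appear. I will sequence plasmid from the clones chosen for extraction, because one disabling codon change could pass a digest.

If a mutant is smooth, I will grow it without gentamicin, find a sensitive colony and confirm plasmid loss by extraction. Then I will mate again and rescore another 50. Persistent smoothness with intact plasmid would point to the chromosome, and clear complementation would tie it to the transporter.

I will start the mating cultures tonight and book the LC-MS once I have three verified clones per strain.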